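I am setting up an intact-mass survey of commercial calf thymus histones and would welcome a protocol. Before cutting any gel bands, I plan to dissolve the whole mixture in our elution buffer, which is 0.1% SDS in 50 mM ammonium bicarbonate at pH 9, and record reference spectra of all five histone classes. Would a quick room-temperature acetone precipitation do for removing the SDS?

Use trichloroacetic acid (TCA) for this. With your mixture and buffer, acetone yields spectra that lack detectable H1, lean toward H4 and carry +98 Da satellites. Speed won't save you, because the satellites arise after minutes at room temperature as well as hours on ice. These effects have hardly been replicated, and their size is unmeasured.

For each 100 µL, add 33 µL of 100% (w/v) TCA a drop at a time. After half an hour on ice, spin at 10,000 g for 10 minutes at 4°C. Give the pellet two rinses in 500 µL of ice-cold acetone, each followed by 5 minutes at 16,000 g and 4°C, and let it dry in air. It should redissolve and show H1 with no satellites. Recovery tilts toward H1, so your reference will not give the mixture's true proportions.

You can check acetone yourself by dividing a sample between the methods and comparing gels and intact spectra. Short of a clean result there, record your reference from TCA-precipitated material.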